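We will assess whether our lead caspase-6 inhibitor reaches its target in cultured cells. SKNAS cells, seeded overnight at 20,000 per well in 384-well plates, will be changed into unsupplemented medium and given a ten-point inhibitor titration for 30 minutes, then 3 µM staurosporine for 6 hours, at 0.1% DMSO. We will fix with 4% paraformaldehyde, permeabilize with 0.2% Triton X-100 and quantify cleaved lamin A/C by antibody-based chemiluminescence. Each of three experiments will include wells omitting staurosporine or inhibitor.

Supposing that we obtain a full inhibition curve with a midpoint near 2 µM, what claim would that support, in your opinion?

Lamin A/C cleavage during apoptosis depends largely on caspase-6 and occurs inside the cell. A graded loss of that product therefore indicates intracellular activity, provided the compound had an intact membrane to cross.

Staurosporine could in principle remove that barrier and admit an otherwise excluded compound. To produce a full curve this way, however, leakage would have to precede lamin cleavage in nearly all responding cells. Apoptosis normally runs in the opposite order, with caspases cutting their substrates while the membrane is intact and general leakage following later. An inhibitor entering at that stage could not undo the cleavage. A minority of leaky cells at six hours would therefore not explain complete inhibition, and Triton is added only after fixation has stopped the reaction.

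The other question is which enzyme is inhibited. Caspase-6 is activated downstream of caspases-9 and -3, so blocking either would also lower the signal. This would require substantial inhibition of those enzymes at low micromolar concentrations, which is unlikely for a well-separated selective lead but plausible for a broadly reactive peptide inhibitor. The biochemical selectivity profile, or preserved PARP cleavage in treated cells, would distinguish these cases.

The curve would support the claim that the compound enters SKNAS cells and blocks caspase-6-dependent lamin cleavage, with a cellular IC50 near 2 µM under these serum-free conditions. Given selectivity over the upstream caspases, that is good functional evidence that it reaches its target. The midpoint is a cellular potency, reflecting uptake and exposure time as well as affinity.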